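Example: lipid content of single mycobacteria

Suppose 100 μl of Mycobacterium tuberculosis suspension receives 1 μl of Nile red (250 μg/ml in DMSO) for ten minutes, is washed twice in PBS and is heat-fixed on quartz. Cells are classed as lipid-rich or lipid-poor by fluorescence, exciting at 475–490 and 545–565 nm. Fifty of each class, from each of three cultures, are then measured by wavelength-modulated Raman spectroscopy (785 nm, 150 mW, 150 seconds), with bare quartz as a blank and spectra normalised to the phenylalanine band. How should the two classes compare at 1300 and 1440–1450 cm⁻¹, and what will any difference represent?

The cells are classified with a dye that is still present when their spectra are recorded, and the lipid-rich cells contain more of it. If Nile red contributed appreciably near 1300 or 1440–1450 cm⁻¹, the comparison would partly be measuring the stain.

The amounts make this unlikely. The final concentration is about 2.5 μg/ml, or roughly 8 μM. The dye does concentrate in lipid, but it remains a minor component among acyl chains that each carry a dozen or more CH₂ groups. To compete, it would need strong resonance enhancement, and 785 nm lies well beyond its visible absorption band. That wavelength also excites very little of its fluorescence, and wavelength modulation suppresses the remaining broad background because Raman peaks move with the laser while fluorescence essentially does not. Both classes share the same washing and heat fixation, and the blank accounts for the quartz.

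The lipid-rich cells should therefore give stronger signals in both regions. The band near 1300 cm⁻¹ arises mainly from CH₂ twisting in acyl chains, and the one at 1440–1450 cm⁻¹ from CH₂ bending. In the modulated spectra these appear as derivative-like features, so their strength is read from the peak-to-trough amplitude. Protein also contributes, particularly near 1450 cm⁻¹, and both classes have lipid-laden envelopes, so lipid-poor cells will still show clear bands. Individual cells may overlap, and consistency should be judged across the three cultures.

Because the spectra are normalised to phenylalanine near 1003 cm⁻¹, the difference represents more lipid relative to protein in the lipid-rich cells, most plausibly stored triacylglycerol in intracellular lipid bodies.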